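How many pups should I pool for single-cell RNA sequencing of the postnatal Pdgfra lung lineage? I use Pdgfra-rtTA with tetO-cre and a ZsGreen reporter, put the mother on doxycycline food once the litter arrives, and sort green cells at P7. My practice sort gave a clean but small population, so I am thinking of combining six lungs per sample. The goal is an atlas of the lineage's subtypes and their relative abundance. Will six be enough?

You cannot choose a pool size until you know how much of the lineage is green. Your pups get doxycycline solely by nursing, which probably underdoses them. Pooling would raise the cell count, but if weak induction favors cells with the strongest driver activity, your subtype proportions would remain skewed.

Give the next litter its own dose on the day of birth: 100 mg/kg doxycycline intraperitoneally, or 12 µL for a 1.2 g pup using 10 mg/mL in sterile saline. Use a 30-gauge or finer needle and check that the fluid stays in. Start the mother on 625 mg/kg doxycycline chow that same day and continue through P7.

Before paying for libraries, stain for PDGFRα and see what percentage of positive cells are green, with an undosed pup of matching genotype for background. Run a chow-only sample too, since the reported benefit of injection lacks firm numbers. Once coverage is good, divide the number of cells you need by the viable yield per lung, allow for handling losses, and round up.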